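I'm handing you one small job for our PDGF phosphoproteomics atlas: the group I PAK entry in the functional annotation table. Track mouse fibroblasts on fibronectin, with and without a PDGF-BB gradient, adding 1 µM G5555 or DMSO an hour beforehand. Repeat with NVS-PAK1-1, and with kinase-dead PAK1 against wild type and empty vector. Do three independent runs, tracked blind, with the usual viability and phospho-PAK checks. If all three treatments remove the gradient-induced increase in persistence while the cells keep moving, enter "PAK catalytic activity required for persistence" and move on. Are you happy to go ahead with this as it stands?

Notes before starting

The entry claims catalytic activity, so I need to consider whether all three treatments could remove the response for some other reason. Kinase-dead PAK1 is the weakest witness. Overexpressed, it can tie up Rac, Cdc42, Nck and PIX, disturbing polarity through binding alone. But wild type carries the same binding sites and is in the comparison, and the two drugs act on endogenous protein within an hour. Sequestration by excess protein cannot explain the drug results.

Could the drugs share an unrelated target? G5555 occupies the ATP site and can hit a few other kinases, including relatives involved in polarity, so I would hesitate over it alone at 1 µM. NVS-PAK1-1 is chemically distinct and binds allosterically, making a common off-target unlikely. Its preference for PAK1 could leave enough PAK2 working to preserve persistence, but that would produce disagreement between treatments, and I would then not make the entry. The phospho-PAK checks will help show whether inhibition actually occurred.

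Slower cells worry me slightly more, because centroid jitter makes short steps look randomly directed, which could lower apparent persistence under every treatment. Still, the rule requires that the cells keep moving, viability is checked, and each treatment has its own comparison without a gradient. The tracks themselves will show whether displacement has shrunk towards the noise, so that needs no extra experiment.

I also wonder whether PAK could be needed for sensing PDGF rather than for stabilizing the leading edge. Both readings assume that the treatments only take something away, so do they also leave something in common? Each leaves inactive PAK in the cell with its binding surfaces. If that protein sends an abnormal signal, all three could spoil persistence even though cells can manage without the catalysis.

Logic only shows that this is open. The specifics come from a small body of experimental results: in fibroblasts, inhibited PAK appears to accumulate as a scaffold and overdrive PI3K, and blocking PI3K can bring the gradient response back. Labs differ on this, with some cancer lines losing phospho-AKT instead, so it is a risk to test here.

I would not go ahead as it stands. I will check whether G5555 raises phospho-AKT and cortactin rings in our cells, and repeat the tracking with 10 µM LY294002, alone and with G5555. Rescue with PAK still inhibited would rule out the proposed wording. I will enter it only if the response survives LY294002 alone and G5555 still removes it once excess PI3K signalling is suppressed. Until then, the row should say that PAK inhibition impairs persistence, if it does, with the catalytic requirement unresolved.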